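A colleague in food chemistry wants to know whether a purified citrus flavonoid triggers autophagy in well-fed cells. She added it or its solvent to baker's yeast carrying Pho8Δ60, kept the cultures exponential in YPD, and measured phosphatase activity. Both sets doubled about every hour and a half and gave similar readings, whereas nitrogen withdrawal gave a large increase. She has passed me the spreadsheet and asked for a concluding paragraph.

What catches my eye is that the treated cells kept doubling, while the positive control would nearly have stopped. Only the control could stockpile activated enzyme. In growing cells, signal above background levels off at flux × doubling time / ln 2, so modest induction could disappear into the scatter. Having a solvent control that grows equally fast restores none of that signal.

My paragraph will say "inconclusive" and propose a follow-up. She should bring three log-phase cultures to OD600 0.3, ideally in synthetic medium, and save starting samples. Each then gets flavonoid or solvent, with and without 200 mM freshly dissolved hydroxyurea. After four and eight hours, she should compare protein-normalized activity between the arrested portions. A rise confined to the flavonoid portion supports induction, whereas a rise with hydroxyurea and solvent points to drug stress.

I am extrapolating from a single hyperactive Atg13 allele to a chemical treatment, so she needs OD readings to verify slowed growth and a phospho-Sch9 blot to verify that hydroxyurea spares TORC1. Electron microscopy of pep4Δ cells given only the flavonoid would provide independent evidence.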